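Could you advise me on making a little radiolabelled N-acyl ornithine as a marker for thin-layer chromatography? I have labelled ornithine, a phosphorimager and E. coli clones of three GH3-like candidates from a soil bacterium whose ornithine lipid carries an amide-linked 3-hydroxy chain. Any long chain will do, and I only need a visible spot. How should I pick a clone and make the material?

Low yield is what most people would fret over, but a radioactive marker takes very little product.

Think instead about where the unlabelled half of your molecule will come from. A borrowed enzyme can only work with what its new surroundings offer, and these may not include what it needs. Yours would need free fatty acid. A shortage of it is the plausible, unproven reason why an active GH3-like enzyme can make nothing detectable in living E. coli. If you label cultures, you could spend your isotope and reject three usable clones.

Try all three as crude lysates, alongside an empty-vector control. Dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM fatty acid, resuspend in Tris and sonicate for 20 minutes. Make up to 200 µL with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 35 µM labelled ornithine. Allow 30–60 minutes at 30°C, then do a Bligh–Dyer extraction. Preferences may vary between homologues, so try palmitate and the hydroxy acid separately. The acid that matches the natural lipid can give much the fainter spot.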